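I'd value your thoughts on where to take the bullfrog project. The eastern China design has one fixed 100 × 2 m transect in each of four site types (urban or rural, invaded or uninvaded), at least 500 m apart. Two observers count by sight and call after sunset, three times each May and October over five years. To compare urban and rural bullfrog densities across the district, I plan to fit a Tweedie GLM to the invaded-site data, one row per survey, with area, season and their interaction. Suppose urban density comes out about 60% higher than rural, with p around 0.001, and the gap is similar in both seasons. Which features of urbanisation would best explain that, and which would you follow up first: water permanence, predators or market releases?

Before choosing a mechanism, consider what the model is comparing. Restricting it to invaded sites leaves one urban transect and one rural transect, each visited 30 times. The 60 rows describe those two strips well, but urbanisation is completely confounded with everything else that distinguishes them.

Ordinary site variation would only need to produce a 1.6-fold difference to explain your result. Ponds in the same landscape can easily differ severalfold through bank vegetation, depth or time since invasion. The small p-value does not account for that variation, and a persistent site difference would also appear in both seasons. A transect random effect cannot rescue the comparison, because there is no replication within either category.

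The supportable finding is that this urban transect has about 60% higher counts than this rural one, so the data favour none of your three explanations. I would first survey more independent invaded water bodies, roughly ten or more per category as a starting point, trading repeat visits for sites and including site as a random effect. Record water permanence, predators and market proximity at each. If the urban excess survives, I would pursue permanence first, because bullfrog tadpoles develop slowly and often overwinter.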